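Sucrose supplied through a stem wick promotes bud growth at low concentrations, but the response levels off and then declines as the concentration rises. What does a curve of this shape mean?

It usually means that two effects overlap: a benefit that saturates and a cost that keeps growing with concentration. At low doses, the bud responds to sucrose as fuel and as a growth signal. At the plateau, something else becomes limiting, or the cost begins to cancel the gain. Saturation alone would leave the curve flat, so the decline needs its own explanation. These are the main candidates.

1. Osmotic stress makes it harder for the bud to take up water and expand. Every 100 mM of sucrose lowers the solution's water potential by about 0.25 MPa. If mannitol at matching osmolarity also suppresses growth, this is probably the cause, and a weaker solution fed for longer should help.

2. Delivery may fall. Strong solutions are more viscous, and from roughly 300 mM, sugar can crystallize along a cotton wick, even one sleeved to limit drying. The threshold probably varies with humidity, so if your decline starts near or above it, look for crystals first. Weigh the reservoirs, correct for evaporation, and plot growth against sucrose uptake, remembering that sugar left on the wick never reached the plant. Feed such doses through a cut leaf rachis or petiole immersed directly in the solution, recutting after a week. This works in rose, but pilot it in other species and give it its own controls.

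3. Microbes may block the wick or wound. Suspect this if the solution clouds or uptake slows over several days. Use filter-sterilized solution and replace it every day or two.

4. Excess sugar may itself inhibit growth through signaling or metabolic feedback. This becomes plausible if delivery is good and sucrose inhibits more than the osmotic control does.

The quickest test is to compare water, your best sucrose dose, an inhibitory dose, and the best dose topped up with mannitol to match the inhibitory one, recording uptake in all four. If the mixture reproduces the decline and the wicks stay free of crystals, osmotic stress is a sufficient explanation, although the match is approximate because plants clear the two solutes differently.

For routine feeding, once delivery is sound, use the lowest concentration that reaches the plateau. That optimum belongs to your setup, since the bud sees a different concentration from the one in the reservoir.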